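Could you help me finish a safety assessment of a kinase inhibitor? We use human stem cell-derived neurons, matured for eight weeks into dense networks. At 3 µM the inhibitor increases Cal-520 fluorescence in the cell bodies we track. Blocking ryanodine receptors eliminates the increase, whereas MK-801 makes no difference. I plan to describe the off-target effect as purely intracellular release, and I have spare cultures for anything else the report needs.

Measure calcium entry directly before you write "purely." Expose the spare cultures to ⁴⁵Ca and inhibitor for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, then lyse and count. This captures the whole network. Your present readout favours store-rich cell bodies and can overlook sizeable influx through NMDA receptors on dendrites.

Use vehicle and, if tolerated, 1, 3 and 10 µM inhibitor. Cross these with no blocker, MK-801, store blockade and the combination. Begin with 0.5 µM MK-801 and verify it against glutamate. Because blockers shift resting uptake, calculate fractional block as 1 − (inhibitor with blocker − blocker alone)/(inhibitor − vehicle).

Next, image the same conditions, analysing neurites, somata and all cellular area separately, with NMDA as a positive control for each. The neurite explanation has thin support and may not carry over to your human cells, so this is your test of it.

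Should MK-801 suppress evoked uptake, report NMDA receptor involvement, which may be indirect. Uptake that continues with stores blocked is probably independent of release.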